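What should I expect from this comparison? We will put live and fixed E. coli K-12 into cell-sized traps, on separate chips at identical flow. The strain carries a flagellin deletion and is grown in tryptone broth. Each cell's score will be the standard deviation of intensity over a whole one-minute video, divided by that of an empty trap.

Best answer: People will worry that flow jostles the cells, but both groups get the same flow. The more interesting point is that you reduce each record to one number, which misleads when the subject alternates between states. A trapped swimmer can spend most of a video in a slow spell and be mistaken for a consistently slow cell.

For that to happen, there must be a vigorous state to drop out of. Without flagellin, your cells build no flagellar filaments and cannot swim at any time.

Expect both groups to score low, with passive jiggling lifting them somewhat above an empty trap, and the live cells probably a little higher than the fixed ones, possibly because of small motions linked to metabolism. The exact values depend on your setup. Score the whole videos as planned, and compare the two distributions directly.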